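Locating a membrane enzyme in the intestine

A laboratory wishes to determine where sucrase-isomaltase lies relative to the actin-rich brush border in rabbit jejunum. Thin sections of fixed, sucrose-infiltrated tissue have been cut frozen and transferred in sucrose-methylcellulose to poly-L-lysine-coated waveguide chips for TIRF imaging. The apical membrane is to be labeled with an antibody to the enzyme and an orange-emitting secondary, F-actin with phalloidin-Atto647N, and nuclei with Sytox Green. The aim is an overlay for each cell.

Ordinary multicolor staining of a single section suits this experiment. Actin and membrane labels need separate chips when the membrane label is a CellMask dye, because its combination with phalloidin deposits dense bright spots on the waveguide. Here the membrane is marked by an antibody, and phalloidin is compatible with antibody and nuclear labels. Dividing the stains between adjacent sections would only sacrifice the fine colocalization that the question demands.

1. Remove the transfer medium with three PBS washes of 10 minutes each at 37 °C. Residue blocks access to binding sites, so revisit this step first if results are inconsistent.
2. Block the section, then apply the primary and secondary antibodies at their validated dilutions and times, washing after each. Prepare a control without primary antibody in parallel.
3. Cover the same section with phalloidin diluted about 1:100 in PBS. Leave it for 15 minutes at room temperature, and follow with two washes of 5 minutes.
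4. Counterstain for 10 minutes in Sytox Green at 1:500. Repeat the two washes and mount.
5. Record the three channels in sequence, keeping the settings for each constant between specimens. The preliminary bleach used to reduce chip-bound CellMask, DiI or DiO is unnecessary, since none of those dyes is present.
6. Make the routine checks. Actin should form a band along the villus surface, the surrounding waveguide should be clear, and the control should show little signal in the antibody channel. Any stray spots call for normal troubleshooting, such as checking the reagents for aggregates.
7. Register the channels, subtract background and draw intensity profiles across the apical edge of each cell.

The overlay can then be interpreted in the normal way, within the resolution of the microscope. It represents roughly the 150 nm of the section nearest the chip, which is the depth reached by the evanescent field.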